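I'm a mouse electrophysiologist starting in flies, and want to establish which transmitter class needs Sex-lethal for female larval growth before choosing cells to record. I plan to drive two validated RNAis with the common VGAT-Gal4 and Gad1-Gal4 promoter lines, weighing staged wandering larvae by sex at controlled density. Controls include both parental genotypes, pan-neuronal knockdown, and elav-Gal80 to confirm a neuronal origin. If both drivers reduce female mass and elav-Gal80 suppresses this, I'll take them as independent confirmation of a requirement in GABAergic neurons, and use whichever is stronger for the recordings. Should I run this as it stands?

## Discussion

What could make these females lighter without Sex-lethal acting in GABAergic neurons? RNAi off-targets seem unlikely with two validated hairpins. Staging, controlled density and parental controls cover age, crowding and insertion effects. Males will reveal general sickness. Suppression by elav-Gal80 argues against gut or fat body.

But does elav-Gal80 tell me which neurons matter? No. It blocks Gal4 in neurons of every transmitter class. The GABA claim therefore rests entirely on the drivers.

Can I trust their names? Not as I would a mouse Vgat-Cre knock-in. These lines use promoter fragments inserted away from the native gene. They can label non-GABAergic neurons and miss true GABAergic ones. So either a positive or a negative result could mislead me.

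Doesn't agreement between two lines settle it? Only if their stray expression does not overlap. Both patterns are broad, so I cannot assume that. Body mass is also unusually sensitive to a few neurosecretory cells. About fourteen insulin-producing neurons strongly control larval growth, and elav-Gal80 should act in them too. If both drivers touch those cells, every planned control could pass with no GABAergic requirement. I do not know that they do, but I consider shared stray expression a serious risk.

Is the stronger line at least better for recording? Not necessarily. Its extra effect might come from extra unwanted cells, and I would then patch the wrong population.

I would not run it unchanged. Keep the crosses, but make the deciding test a T2A-Gal4 knock-in at the native Gad1 or VGAT locus, with its own parental control. Also stain each driver's larval pattern for GABA and Dilp2. Accept a GABAergic requirement if the knock-in reproduces the female effect while sparing the insulin cells. Then choose the recording line by verified cell identity.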